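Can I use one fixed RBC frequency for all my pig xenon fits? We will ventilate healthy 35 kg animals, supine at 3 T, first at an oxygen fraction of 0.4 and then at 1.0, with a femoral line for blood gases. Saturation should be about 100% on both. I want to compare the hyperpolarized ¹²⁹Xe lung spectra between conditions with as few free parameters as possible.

Let the RBC frequency vary between conditions. In pigs it sits near 209 ppm at your lower setting and near 207 at your higher one, despite saturated arterial blood. Fixing it would conceal that change and could bias the amplitudes. Don't set bounds from human blood either, where oxygenation pushes the peak upward.

A workable model is Lorentzian for gas and RBC and Voigt for membrane, seeded from your own averaged spectrum. The whole-lung membrane peak should stay around 197 ppm, so report its distance from the RBC peak as well as the gas-referenced positions.

Also add a final scan back at 0.4, because nobody has pinned down the cause and time under anesthesia could contribute. Complete all three before contrast, at one inflation, with a PaO₂ for each. Waiting 20 minutes works for the first two, but the last needs PaO₂ confirmed at baseline.

If the gap stays narrow, look into elapsed time or lung changes. If it reopens, make your own PaO₂ calibration, and keep the oxygen fraction identical in later comparisons of anything else.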